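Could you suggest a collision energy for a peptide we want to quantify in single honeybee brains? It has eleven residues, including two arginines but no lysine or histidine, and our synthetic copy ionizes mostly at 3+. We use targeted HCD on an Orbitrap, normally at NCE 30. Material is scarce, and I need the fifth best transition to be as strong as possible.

Start near 16. Your ion has more charges than Arg, Lys and His residues, and the extra proton probably lets it break very easily. Its optimum could be half your usual setting and some ten units under that of the 2+ ion. Don't drift into the twenties for the sake of transition five, as several informative fragments can be plentiful in the mid-teens and lost with harder collisions. This is only an estimate, so infuse your standard, step from 4 to 42 by twos, and keep whichever energy gives the greatest fifth-ranked fragment intensity.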